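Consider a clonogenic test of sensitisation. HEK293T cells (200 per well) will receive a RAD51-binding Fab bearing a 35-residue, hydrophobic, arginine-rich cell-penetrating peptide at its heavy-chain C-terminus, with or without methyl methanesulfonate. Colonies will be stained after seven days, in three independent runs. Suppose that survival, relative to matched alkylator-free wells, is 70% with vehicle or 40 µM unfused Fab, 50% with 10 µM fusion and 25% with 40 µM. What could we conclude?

The obvious reading is that the fusion sensitises cells to methyl methanesulfonate in a dose-dependent way. The alkylator alone prevents 30% of colonies from forming, rising to 50% with 10 µM fusion and 75% with 40 µM. Unfused Fab does nothing even at the higher dose, as expected for a protein of roughly 50 kDa that cannot readily reach the cytosol.

What could undo this is the peptide. Hydrophobic, arginine-rich sequences can damage membranes at tens of micromolar, so the fusion might simply kill cells or weaken their attachment. However, each survival figure is relative to matched wells that received the same protein without alkylator. Independent toxicity therefore divides out. If the fusion alone halved an illustrative 100 colonies to 50, and the alkylator acted as usual, 35 would remain, which is still 70%. Reaching 25% requires the two treatments to interact. Severe toxicity would make the counts small and noisy, but would not systematically lower that ratio.

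Could leaky membranes create the interaction by admitting more alkylator? That is unlikely, because methyl methanesulfonate is small and uncharged and already crosses membranes readily. There is little barrier for the peptide to remove.

The sensitisation reading therefore holds, given agreement among the three runs. The fusion lowers survival after alkylation about 1.4-fold at 10 µM and 2.8-fold at 40 µM, and the Fab needs the peptide to have this effect. That fits delivery of a Fab that hinders RAD51-mediated recovery of damaged replication forks. Colony counts do not themselves identify the target, so that further claim would call for a non-binding Fab carrying the same peptide, but the finding that this fusion makes HEK293T cells more sensitive to the alkylator stands.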